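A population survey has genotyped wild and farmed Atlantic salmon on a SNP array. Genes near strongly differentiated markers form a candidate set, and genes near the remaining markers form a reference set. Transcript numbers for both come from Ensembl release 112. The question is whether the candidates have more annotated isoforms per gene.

Ordinarily one subtracts the two means, but this assumes complete counts. If an annotation retains at most C of a gene's T transcripts, it records min(T, C). Here the records end at ten, seemingly by such a rule, so inspect the full distribution first. With a fraction p of genes at C, missing e transcripts on average, the mean falls short by p × e. Only p is observable, so the shortfall cannot be calculated. Therefore report p for each set as "ten or above", and compare means only among genes under ten, limiting that conclusion to them.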